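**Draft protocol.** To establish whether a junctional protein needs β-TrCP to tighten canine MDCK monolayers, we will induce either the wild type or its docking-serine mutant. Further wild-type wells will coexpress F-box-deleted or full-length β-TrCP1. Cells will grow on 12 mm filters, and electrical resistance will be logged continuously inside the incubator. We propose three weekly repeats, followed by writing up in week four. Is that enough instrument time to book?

**Comments.** Resistance readings often drift as plates cool, but yours never leave the incubator.

The timetable assumes that two blocks placed at one attachment point will corroborate each other. However, a short motif may serve several proteins, and neither changing it nor plugging it selects among them.

If the mutant fails to tighten the monolayer and the truncated receptor prevents tightening, you will reach week four with evidence for a motif requirement only. Unaffected full-length wells won't extend that to the ligase. You could end up giving away the instrument before testing the claim you mean to publish.

I can't say that another partner exists here. The concern comes from HIV-1 Vpu and tetherin, where findings on ligase dependence are mixed across labs. Book a second session to check it in MDCK cells:

1. Begin knocking out both β-TrCP paralogs now, and confirm that the cells still form measurable monolayers.
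2. Prepare a matching line with the receptor added back.
3. If you try siRNA meanwhile, record surviving activity as "persists after knockdown", and carry on with the knockout.
4. Reserve three runs comparing wild-type and mutant protein in parental, knockout and add-back cells, dividing induced by uninduced resistance within each line.
5. Report a ligase requirement only if knockout lowers the wild type's effect to the mutant's and add-back reverses the loss.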